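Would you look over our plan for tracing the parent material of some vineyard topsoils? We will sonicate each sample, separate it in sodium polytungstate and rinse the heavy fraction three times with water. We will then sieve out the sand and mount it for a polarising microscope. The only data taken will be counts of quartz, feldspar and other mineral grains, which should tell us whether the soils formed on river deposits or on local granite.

Your rinses are appropriate. They cause trouble when a topsoil heavy fraction is destined for a carbon budget, because three washes carry away about a tenth of total soil organic carbon, and up to a fifth in some soils. For that purpose, one would assay the reagent, leave the salt in place and calculate from the salt-inclusive mass.

Your result, however, consists entirely of sand grain counts. Organic carbon leaving in the water doesn't alter the identity of a quartz or feldspar grain. Dried polytungstate, on the other hand, can crust the surfaces and stick grains together, making them harder to identify.

After separation, draw off the liquid and resuspend the heavy fraction in deionised water. Let the sand settle or centrifuge it before each decanting, so that you keep the grains. Complete your three rinses, sieve, dry and mount the sand. Count it in the same way for every vineyard, and compare the mineral proportions with those of the two candidate sources. Go ahead and wash thoroughly, as you planned.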